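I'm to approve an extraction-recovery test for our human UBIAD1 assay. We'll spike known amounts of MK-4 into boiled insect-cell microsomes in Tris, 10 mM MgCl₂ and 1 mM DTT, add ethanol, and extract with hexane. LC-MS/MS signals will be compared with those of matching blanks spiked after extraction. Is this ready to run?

I pause at the buffer, because a supplement adopted by family custom may not suit every substrate. With live UBIAD1 microsomes, magnesium can depress MK-4 synthesis from geranylgeranyl diphosphate even while it stimulates the geranyl and farnesyl reactions.

But that requires an enzyme to be making the product. These microsomes are boiled, and the MK-4 comes from a bottle. There is no synthesis to suppress, so I'll approve the test unchanged.

The choice of magnesium belongs to the activity assays. Since labs report different responses, that is where I'll check pH and titrate from zero to 30 mM for each donor and preparation.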